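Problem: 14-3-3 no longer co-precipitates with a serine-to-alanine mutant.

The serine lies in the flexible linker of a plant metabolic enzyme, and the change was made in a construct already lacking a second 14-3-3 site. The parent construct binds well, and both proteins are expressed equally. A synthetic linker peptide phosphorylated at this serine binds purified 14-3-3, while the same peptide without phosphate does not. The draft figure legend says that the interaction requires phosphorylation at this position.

Keep the legend. Alanine mutants mislead when a partner grips the unmodified stretch around a motif, so that replacing a serine weakens the contact for reasons unrelated to phosphate. The peptides show that this partner recognises the phosphate itself, since the native serine alone does not support binding. Removing that serine is therefore the appropriate test, and there is no reason to shield it from mutation. Present the co-precipitation with its input controls beside the peptide data, and conclude that binding at this site depends on phosphorylation.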